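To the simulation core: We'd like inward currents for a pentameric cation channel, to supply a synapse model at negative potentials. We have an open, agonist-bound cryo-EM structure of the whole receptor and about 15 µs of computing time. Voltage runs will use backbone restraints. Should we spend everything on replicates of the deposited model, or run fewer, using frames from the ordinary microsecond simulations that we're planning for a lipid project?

The options differ in which shape gets locked in. A restrained model keeps whatever constrictions it starts with, and averaging more runs leaves that bias untouched.

Your deposited structure may have narrow extracellular side entrances despite its open pore. Holding them there starves the pore and creates false outward rectification, so your synapse model could receive severalfold too little current per channel.

We recommend the second option, because it lets those entrances relax. Make the lipid runs four 1 µs replicates without voltage or backbone restraints, with the agonist weakly tethered. Send us at least two representative frames with hydrated pores, taken after the fenestration radii plateau. We'll restrain each to its own coordinates at 5 kcal/mol/Å² and run three 150 ns replicates per voltage at both polarities, keeping the deposited model as a control.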